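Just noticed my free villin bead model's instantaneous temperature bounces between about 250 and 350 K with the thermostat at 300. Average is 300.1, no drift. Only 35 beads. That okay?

Yes, that's normal for 35 beads. Instantaneous temperature has a standard deviation of T times the square root of 2 divided by the number of degrees of freedom. With about 105 of those, you'd expect roughly 41 K, or about 50 K with constrained bonds, so even occasional excursions below 220 or above 380 K are fine.

An average of 300.1 K with no drift is what you want, so leave the thermostat alone and carry on.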